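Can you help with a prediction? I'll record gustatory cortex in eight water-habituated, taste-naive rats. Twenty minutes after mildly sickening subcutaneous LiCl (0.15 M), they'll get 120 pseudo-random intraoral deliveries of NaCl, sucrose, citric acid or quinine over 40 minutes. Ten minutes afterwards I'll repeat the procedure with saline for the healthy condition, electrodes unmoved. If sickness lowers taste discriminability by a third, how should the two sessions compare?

You can't expect the lithium session to come out at two thirds of the saline one. The gap will probably be smaller, and whatever you see won't be attributable to sickness alone.

Your saline recording runs about 90 to 130 minutes after the LiCl injection. Overt malaise may be easing by then, but lithium takes hours to clear, so you can't assume the cortex is back to normal. The rats will also have just experienced four novel tastes while sick, which can condition aversions, particularly to sucrose. By the second session they have had 120 deliveries, so they are more familiar with the tastes and more sated too. Lingering sickness would shrink the difference, while learning and familiarity could push it either way. Every rat gets the same order, so none of this averages out.

Familiarise the rats with the tastes beforehand, then record saline first and LiCl second, which still lets you hold the same units. Add a saline-then-saline group, and estimate the sickness effect from the extra decline in the lithium group.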